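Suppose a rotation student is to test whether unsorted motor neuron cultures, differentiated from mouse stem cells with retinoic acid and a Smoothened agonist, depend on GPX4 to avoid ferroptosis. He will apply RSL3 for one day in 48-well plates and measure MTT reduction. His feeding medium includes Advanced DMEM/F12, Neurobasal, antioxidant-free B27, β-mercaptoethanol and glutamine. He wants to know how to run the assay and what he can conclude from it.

Question 1. Would survival in the feeding medium show that the cells can do without GPX4?

No. β-Mercaptoethanol (BME) protects such cultures from RSL3, even when B27 supplies no antioxidants. It is easily missed because it is known for providing cysteine, while RSL3 acts downstream, directly on GPX4.

Question 2. How should he treat the cells?

He should replace the feeding medium entirely, excluding BME from both the fresh medium and the drug solutions. Doses should descend by halves from 2 µM until they pass 1 nM. Because outcomes vary by lab, he should run a parallel curve with BME on the same batch. Each curve requires separate vehicle, no-cell and RSL3 plus 1 µM ferrostatin-1 wells.

Question 3. How should the curves guide him?

They reveal whether BME affects killing, but cannot distinguish possible causes such as cysteine supply, radical scavenging or drug inactivation. Two flat curves call for checking for residual antioxidants and testing the RSL3 on susceptible cells. Equal killing allows the feeding medium. If removal increases killing and ferrostatin-1 prevents that death, he should adopt BME-free treatment and keep BME for routine culture.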